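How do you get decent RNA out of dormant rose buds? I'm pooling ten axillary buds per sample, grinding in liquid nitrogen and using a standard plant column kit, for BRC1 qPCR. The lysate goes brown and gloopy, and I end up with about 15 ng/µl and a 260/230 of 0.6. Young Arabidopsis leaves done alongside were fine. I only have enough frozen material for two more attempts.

Switch to a CTAB extraction with lithium chloride precipitation. The browning is oxidised polyphenols and the gloop is polysaccharide, which standard guanidine kits handle poorly. Your Arabidopsis result suggests that your handling is fine. Practise on freshly collected rose buds before using either remaining attempt.

Make RNase-free buffer containing 2% CTAB, 2% PVP-40, 2 M NaCl, 100 mM Tris at pH 8 and 25 mM EDTA. Warm it to 65 °C and add 2% β-mercaptoethanol in the hood just before use. Grind the buds to a fine flour and tip the powder, still frozen, into at least 1 ml of buffer per 50 mg. Vortex immediately and incubate for ten minutes at 65 °C. If it stays gloopy, add more buffer.

Extract twice with an equal volume of 24:1 chloroform:isoamyl alcohol, spinning at 12,000 g for ten minutes and staying well clear of the interface. Add a quarter volume of 10 M LiCl to the aqueous phase and leave overnight at 4 °C. Spin cold at top speed for 30 minutes, wash twice with 70% ethanol, dry briefly and dissolve in 20 µl of water. The pellet may be invisible, so mark where it should be and keep the supernatant until you have measured the yield. Treat with DNase before reverse transcription.

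Aim for a 260/230 above 1.8 and two crisp rRNA bands. Absorbance ratios are unreliable at 15 ng/µl, so quantify dilute samples by fluorescence. The deciding test is a fivefold cDNA dilution series with a reference gene: steps of about 2.3 cycles are right, while smaller ones suggest inhibitors and call for a column cleanup.

If the practice run disappoints, or you would rather avoid chloroform, try a kit designed for difficult tissue, such as Sigma's Spectrum Plant Total RNA kit. When you do grind the real samples, split the frozen powder into 30 to 50 mg aliquots, which may buy you an extra attempt.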